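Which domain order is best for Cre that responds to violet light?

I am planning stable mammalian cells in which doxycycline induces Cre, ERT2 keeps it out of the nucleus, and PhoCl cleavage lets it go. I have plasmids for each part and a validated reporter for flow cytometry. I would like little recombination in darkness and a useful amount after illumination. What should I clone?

Accepted answer: Most people would put PhoCl and ERT2 on each side of Cre for the tightest cage, but in stable, inducible cells that protein can photoconvert and still leave the reporter off. Needing two successful cuts may be why, though this has not been established. Simply dropping one side gives Cre-PhoCl-ERT2, which is active but very leaky.

Clone these parts in order: full-length Cre with an unfused N-terminus, one PhoCl, ERT2, a flexible glycine-serine linker of roughly seven residues, and another ERT2. You get the retention of two domains, and both leave with one cleavage.

Next, restrict how much protein is made, because extra expression raises dark recombination too. Titrate a 24-hour doxycycline pulse, beginning at 2-10 nM, and apply 405 nm light soon after washout. Run cytometry after five or six days, including a light-only control. Using recombined fractions, maximise (doxycycline plus light − untreated)/(doxycycline alone − untreated) while keeping a usable yield.

Expect some background. Support for this ranking comes mainly from one cell line, so confirm it in yours.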